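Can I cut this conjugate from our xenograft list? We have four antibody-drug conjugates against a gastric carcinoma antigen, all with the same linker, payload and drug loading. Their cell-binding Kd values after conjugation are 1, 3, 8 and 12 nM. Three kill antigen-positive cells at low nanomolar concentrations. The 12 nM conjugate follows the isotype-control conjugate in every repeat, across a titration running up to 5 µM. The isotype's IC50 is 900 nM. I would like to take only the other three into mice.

Best answer: Yes, go ahead with the other three.

Matching the isotype is misleading when background killing occurs at concentrations too low for the candidate to occupy its target. With a very potent conjugate, pinocytosis or free payload can kill the culture before a moderate binder has engaged much antigen. Such a binder may still be the best in tumors, so it should advance on specific binding and internalization.

You can check for that by estimating occupancy as C/(C + Kd), with C set to the isotype's IC50. Yours is 900 nM, which gives 900/912, or about 99%. Even at 100 nM, well below that IC50, occupancy is nearly 90%. Your conjugate had a wide range of concentrations in which to show targeted killing, and it showed none. That is an informative negative, which points to poor uptake or payload delivery.

Compare the remaining three at equimolar doses alongside the isotype conjugate. Reduce doses about threefold until they separate, follow regrowth for six to seven weeks, and choose on durable control and tolerability.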